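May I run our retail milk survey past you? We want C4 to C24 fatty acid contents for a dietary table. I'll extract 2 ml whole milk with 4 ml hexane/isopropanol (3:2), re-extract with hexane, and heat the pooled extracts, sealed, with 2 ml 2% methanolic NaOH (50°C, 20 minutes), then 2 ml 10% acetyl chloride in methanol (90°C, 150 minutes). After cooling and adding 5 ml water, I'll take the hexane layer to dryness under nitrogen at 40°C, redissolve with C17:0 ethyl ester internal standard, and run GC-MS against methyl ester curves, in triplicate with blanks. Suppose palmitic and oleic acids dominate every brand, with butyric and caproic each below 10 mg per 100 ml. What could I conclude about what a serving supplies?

Whole milk contains roughly 3.5 g fat per 100 ml, normally including about 100–130 mg butyric and 60–80 mg caproic acid. Values below 10 mg would imply losses of around 85–90% or more.

Reagent exhaustion cannot explain that. The sample holds roughly 0.3 mmol fatty acids against nearly 100 mmol methanol, and about 2.8 mmol acetyl chloride comfortably overcomes 1 mmol NaOH.

Evaporation can explain it. Methyl butyrate boils near 102°C and methyl caproate near 150°C, and only about 1–3 mg of each is present. Nitrogen sufficient to remove millilitres of hexane at 40°C will strip most of both by dryness. Some butyrate also stays in the aqueous alcohol layer. The involatile C17 standard, added afterwards, corrects neither loss, and triplicates will simply reproduce them.

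Palmitic and oleic dominance is credible, but the low short-chain values would be a preparation artefact, with C8 and possibly C10 also understated. A 250 ml serving probably supplies roughly 250–330 mg butyric and 150–200 mg caproic acid. Before tabulating, add short- and long-chain standards, such as C5 and C13 triglycerides, to the milk, inject the hexane layer without evaporation, ensure methyl butyrate clears the solvent delay, and verify recovery with reference milk fat.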